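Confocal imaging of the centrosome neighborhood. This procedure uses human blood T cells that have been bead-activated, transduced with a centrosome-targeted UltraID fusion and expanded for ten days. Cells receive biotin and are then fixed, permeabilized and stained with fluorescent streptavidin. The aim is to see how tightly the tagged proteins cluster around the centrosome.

1. Leave cultures in ordinary biotin-containing medium, because withdrawal can stress T cells.
2. Begin with 500 µM biotin from aqueous stock for 16 hours at 37°C, or about 2 hours when timing matters. Whatever the detector, the customary 50 µM for 10 minutes may tag too little in these cells.
3. Wash well before fixing, since leftover biotin blocks streptavidin.
4. Image no-added-biotin and inert-fusion controls alongside, because natural biotinylated proteins also stain. These settings are provisional, so reduce dose and time if specific staining stays clear.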